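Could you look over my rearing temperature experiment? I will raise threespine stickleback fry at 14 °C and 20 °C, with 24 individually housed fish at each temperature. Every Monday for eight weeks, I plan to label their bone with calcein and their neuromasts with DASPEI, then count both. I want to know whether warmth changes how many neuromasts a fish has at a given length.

Each fry would meet DASPEI eight times. Calcein can be repeated, but repeating DASPEI makes neuromast labelling unreliable in developing sticklebacks, though the evidence is anecdotal and labs' results differ. Keep your 48 fish on calcein alone. At each temperature, stain additional fry of assorted lengths once each with 0.025% DASPEI in embryo medium for 15 minutes. Alongside, restain a pilot group for all eight weeks, comparing counts and brightness weekly with identically handled, stage-matched siblings new to the dye. Base your temperature comparison on the fish stained once.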